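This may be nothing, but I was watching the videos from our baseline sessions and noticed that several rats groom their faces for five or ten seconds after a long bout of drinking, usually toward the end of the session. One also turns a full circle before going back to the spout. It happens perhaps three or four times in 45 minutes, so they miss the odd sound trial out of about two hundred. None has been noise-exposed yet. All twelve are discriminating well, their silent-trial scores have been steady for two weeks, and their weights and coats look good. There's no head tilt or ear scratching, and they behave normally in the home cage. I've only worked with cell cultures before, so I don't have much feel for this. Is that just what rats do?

Yes, that's just what rats do. They commonly wash their faces after drinking, and they groom more as their thirst wears off, which is why you see it late in the session. An occasional turn before returning to the spout is normal too. Rats often pick up little routines in a box where they're rewarded. With good discrimination, steady scores and healthy weights and coats, there's nothing here to fix.

Three or four short pauses add up to well under a minute in 45, and the odd missed trial out of two hundred won't affect your results. I'd leave the session length and scoring as they are and keep those trials in, since removing them by eye would add more subjectivity than it's worth. Changing the procedure now would also cost you a good two-week baseline.

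It's worth saving a few of these videos and noting each rat's usual number of missed sound trials. That gives you a picture of normal for each animal to compare with after exposure. As you're new to rats, you may also notice them rearing, sniffing the corners, or softly grinding their teeth while relaxed, all of which are ordinary. A trace of red around the eyes or nose just after waking is usually porphyrin, a normal secretion that looks alarmingly like blood, although heavy or persistent staining can signal stress or illness.

The things to take to your vet would be repeated circling in one direction that also happens in the home cage, a head tilt or poor balance, grooming that leaves bald or sore patches, or weight loss beyond your protocol's limit. You've described none of those, so go ahead with the exposure as planned.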